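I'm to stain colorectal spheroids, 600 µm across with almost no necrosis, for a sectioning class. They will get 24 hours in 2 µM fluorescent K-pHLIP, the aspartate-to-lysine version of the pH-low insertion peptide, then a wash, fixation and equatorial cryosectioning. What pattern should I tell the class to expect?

Dead tissue can muddle labeling, but these spheroids have hardly any. My instinct is to predict a bright edge and a dark middle, though this is a long exposure, and a probe that is held where it lands can build up far from its source.

That needs something to hold it there. With pHLIP variant 3, acid drives insertion into membranes, and retention is probably why a day's labeling gives a moderate rim, a dip at 50-100 µm and a much brighter core.

My peptide, however, has lysines in place of the aspartates, which prevents acid-driven insertion. However acidic the center is, it can't capture this version that way. I'll go with my instinct and tell the class to expect a moderately bright outer 50 µm, probably adsorbed peptide, fading to an essentially unlabeled core.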